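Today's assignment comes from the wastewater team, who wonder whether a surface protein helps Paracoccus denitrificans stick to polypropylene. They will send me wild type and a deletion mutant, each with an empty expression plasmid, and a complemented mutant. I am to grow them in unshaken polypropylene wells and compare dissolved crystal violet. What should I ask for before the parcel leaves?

I'll request plasmid-free wild type and mutant too, and run all five strains together. In static Shewanella algae cultures, an empty vector raises baseline biofilm enough to hide a roughly twofold difference in whole-well totals. Whether our Paracoccus vector does so is unsettled, and two extra strains cost little.

Before dissolving the stain, I'll photograph the bottoms and waterline rings separately, since a total merges them. Matching results from the two pairs will let me use all the totals. Otherwise, I'll give the team the plasmid-free comparison as the measure of the protein's contribution.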